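Five minutes of vortexing with ceramic beads can decide whether RNA from sputum comes out free of bacterial DNA. Without it, sturdy bacteria probably survive the lysis buffer, so the DNA-removal column never meets their contents. The wider point for our users is that earlier handling determines what a later chemical step can reach.

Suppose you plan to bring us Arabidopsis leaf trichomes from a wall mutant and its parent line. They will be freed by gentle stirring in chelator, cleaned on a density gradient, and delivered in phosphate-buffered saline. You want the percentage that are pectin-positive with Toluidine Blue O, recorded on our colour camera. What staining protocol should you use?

Nothing in this workflow roughens the specimen, and well-preserved structures can keep reagents out and so read low. Like the unbeaten bacteria, your trichomes probably retain a barrier, which the gradient does not remove. A quick stain would leave most of them faint, and a fragile mutant could appear richer in pectin than its parent.

Beads work here too, since vortexed trichomes stain in five minutes, but you can keep your gentle preparation by allowing about an hour. Transfer 20 µL with a cut tip, add 20 µL of 0.02% aqueous dye, and leave it in the dark for at least 60 minutes. On your first visit, also score 5, 30 and 120 minutes, and settle on one time at which both lines have reached a plateau. Please do not report missing pectin from a short stain.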